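Ratiometric imaging is meant to report calcium regardless of how much dye a cell contains. With Fura-2, signals from two excitation wavelengths are divided so that dye quantity cancels. If they fade unequally, however, the ratio drifts, distorting both peak height and recovery.

Division has no way of telling nuisance from biology. It retains any unshared change and removes any shared one.

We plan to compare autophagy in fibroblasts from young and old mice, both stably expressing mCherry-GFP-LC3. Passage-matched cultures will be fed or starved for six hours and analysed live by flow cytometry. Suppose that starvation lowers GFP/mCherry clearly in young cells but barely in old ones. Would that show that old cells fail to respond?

As with the dye, the second signal has its own rate of loss, but here that loss is biology we want to keep. Lysosomes first quench GFP and then degrade mCherry. Old cells that degraded the reporter promptly could lose both colours and be misjudged as inactive. Such cancellation can occur within six hours in cancer cells, but findings vary, and fibroblasts need their own check.

The ratio alone therefore cannot decide. Starve matching young and old cells expressing mCherry-GFP without LC3. For each age and colour, divide the reporter's starved-to-fed value by the control's, giving R. Compare autolysosome formation, 1 − R(GFP), and degradation, 1 − R(mCherry), separately. Call old cells unresponsive only if both scores stay within the variation of fed wells.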